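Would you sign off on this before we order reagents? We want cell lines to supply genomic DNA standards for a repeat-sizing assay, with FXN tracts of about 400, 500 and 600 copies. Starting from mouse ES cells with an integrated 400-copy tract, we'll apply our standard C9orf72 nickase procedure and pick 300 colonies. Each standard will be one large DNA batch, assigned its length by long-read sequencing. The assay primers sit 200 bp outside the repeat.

Drift during culture is the usual objection to repeat standards, but you'll assign each length from the very batch of DNA that you use.

My hesitation is over calling the procedure standard when the sequence has changed. Methods that get cells to remodel a repeat can succeed on one motif and fail on the next, even with every reagent working properly. Experience with the first tells you little about yield from the second.

For your panel, both longer standards depend on a nick doing at FXN what it does at C9orf72. It may well produce no expansions, for reasons still unknown, and you'd be left with a calibration series containing one point.

Order wild-type Cas9 protein before you start. A single double-strand break next to the FXN tract leaves most clones at parental length but can add 100–240 repeats in about 3%, which spans the sizes you need. Use a guide cutting about 15 bp outside the tract, with 120 pmol of Cas9 and 230 pmol of guide for two million cells. Small cut-site indels shouldn't reach your primers, but sequence both flanks, since an indel alters the product size.

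Your 300 colonies might give six to ten expansions. That forecast rests on little evidence, and other labs' experience is mixed, so check it in a pilot with nuclease, nickase and untreated cells. Grow the large batches only from clones whose length, purity and mosaicism you have assessed by long reads.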